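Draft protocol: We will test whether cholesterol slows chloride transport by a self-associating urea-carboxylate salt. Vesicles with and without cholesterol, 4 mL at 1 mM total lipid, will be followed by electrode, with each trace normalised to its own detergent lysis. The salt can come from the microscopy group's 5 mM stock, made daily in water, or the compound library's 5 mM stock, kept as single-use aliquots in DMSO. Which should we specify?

Comments: Unequal chloride loading might seem the main threat, but normalising to lysis allows for it. The choice matters because a substance that assembles with itself may behave differently according to what it was dissolved in, even at an identical final dose.

Here the whole comparison rests on measurable transport without cholesterol. Some of these salts provide that from DMSO but give nothing significant from plain water, and two flat traces could be misread as showing that cholesterol makes no difference. This is not seen in every lab. Some also perform about equally from DMSO and 95:5 water/ethanol in a pH-gradient assay, a discrepancy that remains unexplained. Specify the library stock, and verify the choice:

1. Add 80 µL of the 5 mM neat DMSO stock, giving 10 mol%, straight into the stirred vesicles without predilution.
2. Raise the dose by volume, running matched DMSO blanks for both membranes.
3. Compare the water stock at the same dose on the same cholesterol-free batch, and judge any aqueous negative against its DMSO counterpart.
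4. Record stock solvent and concentration beside every result.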